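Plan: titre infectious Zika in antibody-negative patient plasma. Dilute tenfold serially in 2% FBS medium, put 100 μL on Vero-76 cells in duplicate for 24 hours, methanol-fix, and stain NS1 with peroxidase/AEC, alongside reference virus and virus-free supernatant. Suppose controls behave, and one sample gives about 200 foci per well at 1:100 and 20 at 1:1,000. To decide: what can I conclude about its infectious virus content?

Each well receives 0.1 mL. At 1:100, 200 foci × 100 ÷ 0.1 mL gives 2 × 10⁵ focus-forming units per mL. At 1:1,000, 20 foci × 1,000 ÷ 0.1 mL gives the same value.

Could plasma proteins or lipids be suppressing infection or staining? The reference virus wouldn't show that, but the dilution series tests it. Plasma is 1% of the inoculum in the first pair of wells and 0.1% in the second, against a background of 2% FBS. An inhibitor that mattered at 1% should weaken on tenfold dilution, making the calculated titre higher at 1:1,000. Halving the count at 1:100, for example, would leave about 40 foci expected in the next wells. The counts instead fall in proportion to dilution, so there is no sign of meaningful interference. Plasma is also washed away before staining.

Counting error is roughly 5% for the 400 total foci at 1:100 and 16% for the 40 at 1:1,000, with pipetting adding some more. The agreement also argues against foci merging at the higher count. With clean virus-free wells and a working reference, NS1-positive foci indicate virus that entered cells and replicated.

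The sample contains infectious Zika virus at about 2 × 10⁵ focus-forming units per mL of plasma, or 5.3 log₁₀ FFU/mL, as measured on Vero-76 cells.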